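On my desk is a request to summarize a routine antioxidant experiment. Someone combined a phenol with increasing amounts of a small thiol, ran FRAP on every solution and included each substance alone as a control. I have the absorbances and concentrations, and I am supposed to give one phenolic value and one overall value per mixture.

These numbers arise when antioxidants reduce iron(III), and a thiol that does little alone can drive much more reduction alongside a phenol. At two thiols per phenol, I should expect roughly doubled color, and nearly fivefold with some partners. Counting recycled electrons can underestimate that bias, so I need fresh measurements. For the phenolic value, I will bind the thiol with about 2.5 molar equivalents of mercury(II) acetate before running FRAP, treating it as highly toxic and its waste as hazardous. For the overall value, I will switch to CUPRAC, where contributions add.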